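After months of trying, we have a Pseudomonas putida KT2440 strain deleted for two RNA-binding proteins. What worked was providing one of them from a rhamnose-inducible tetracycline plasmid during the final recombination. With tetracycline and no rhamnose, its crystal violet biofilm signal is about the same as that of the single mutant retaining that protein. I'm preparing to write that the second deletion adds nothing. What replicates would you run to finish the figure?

I would change the strain before adding replicates. A leaky plasmid copy would produce exactly this resemblance, and tetracycline and plasmid load can also shift attachment. Your construction trouble may reflect skewed recombination or a slight growth defect, so a complete null could be viable.

1. Archive the strain. Propagate three cultures without tetracycline or rhamnose in LB, diluting a thousandfold every day, alongside wild type carrying the plasmid.
2. Screen colonies from each round and retain the earliest tetracycline-sensitive ones.
3. Use PCR to check both loci, the backbone and the interior of the supplied gene.
4. Sequence the starting strain, the archived strain and the cured isolates. Isolates can agree simply because they inherited the same stray mutation.
5. If you find one, express the intact gene and look for reduced growth, which suggests suppression. Also test biofilm after disrupting that gene alone, and report it regardless.
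6. Repeat staining and growth curves on plasmid-free wild type, singles and double in unsupplemented medium.

Precedent is limited, so let the outcome decide. If only wild type loses the plasmid, or your isolates barely grow or need suppressors, present a depletion experiment with residual protein measured.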